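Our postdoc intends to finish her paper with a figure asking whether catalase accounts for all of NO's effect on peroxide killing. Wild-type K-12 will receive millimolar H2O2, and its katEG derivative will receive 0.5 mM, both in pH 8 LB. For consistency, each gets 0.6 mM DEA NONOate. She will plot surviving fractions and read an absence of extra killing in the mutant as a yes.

Matching the donor across strains will give her the wrong answer. The mutant shows no added killing at 0.6 mM, but it does at 0.06 mM, through blocked respiration and the flavin reductase Fre.

Her figure should show the mutant at zero, 0.06 and 0.6 mM donor, with peroxide-free controls. She should score sensitization wherever survival drops below the product of the single-treatment fractions by more than replicate noise. If that happens only at 0.06 mM, she should adopt that dose and report that NO acts beyond catalase.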